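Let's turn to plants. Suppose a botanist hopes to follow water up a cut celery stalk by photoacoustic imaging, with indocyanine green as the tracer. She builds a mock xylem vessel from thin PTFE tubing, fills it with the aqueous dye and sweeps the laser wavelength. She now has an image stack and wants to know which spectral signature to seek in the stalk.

Those images come from whatever absorbs light, including dye stuck to the tube. This dye adsorbs to PTFE and probably aggregates, so her signature may belong to the mock vessel alone. Expect more similar band heights and a peak some 20 nm redder, although few conditions have been examined. She should image copper and nickel sulfate in matching tubes alongside it, calibrate on copper, and confirm that nickel reproduces its cuvette spectrum. Then, if the sulfates appear solid while the shifted dye appears hollow, the container is responsible, and she should not search the celery with that curve.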